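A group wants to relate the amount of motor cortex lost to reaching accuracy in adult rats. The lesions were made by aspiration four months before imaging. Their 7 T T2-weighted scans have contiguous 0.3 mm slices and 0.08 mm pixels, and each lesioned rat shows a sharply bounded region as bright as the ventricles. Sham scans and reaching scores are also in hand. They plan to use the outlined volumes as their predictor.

A T2-weighted image is bright wherever water's signal decays slowly, as it does in free fluid and oedematous tissue. Whether bright volume equals lost volume therefore depends on where that water sits.

An hour after an NMDA infusion, much of it sits in swollen tissue that will survive. That signal distinguishes successful infusions from failures or vehicle, but overstates final damage about fivefold. Such lesions need NeuN histology, since glia conceal about half the loss in low-power cresyl violet tracing.

These rats had tissue removed by aspiration four months earlier. Surgical oedema has long resolved, and cerebrospinal fluid fills the space. Bright pixels inside the cavity represent missing tissue, so the planned measurement is appropriate.

1. Outline the cavity on every slice. Close its outer edge along the expected cortical surface, guided by the opposite hemisphere, and exclude the ventricles.
2. Convert each outline to area. One pixel covers 0.08 × 0.08 = 0.0064 mm², so n pixels cover 0.0064n mm².
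3. Treat each slice as a slab. Because there are no gaps, cavity volume is V = summed area × 0.3 mm. Apply no correction for oedema.
4. Have a second person, blind to the scores, retrace a subset. Edge voxels mix fluid with tissue, so both tracers need the same boundary rule.
5. Compare remaining cortical volume with that of shams, because neighbouring tissue can shift into a cavity.
6. Fit reaching accuracy = a + bV, inspect the residuals and report b with its confidence interval. This slope estimates the difference in accuracy per cubic millimetre lost.

Labs report mixed agreement between imaging and histology, so check a few outlines against sections when the brains are collected. The group can go ahead with the outlined volumes as its predictor.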